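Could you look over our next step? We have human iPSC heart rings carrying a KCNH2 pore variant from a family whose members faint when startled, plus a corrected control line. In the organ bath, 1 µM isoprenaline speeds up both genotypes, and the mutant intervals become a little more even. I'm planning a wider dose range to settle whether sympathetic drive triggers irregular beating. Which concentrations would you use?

I would add nerves before adding doses. KCNH2 variants can make sympathetic neurons hyperactive, and isoprenaline skips those cells at any concentration. It can smooth a rhythm that their firing would disrupt.

Fuse variant-carrying sympathetic organoids to mutant and corrected rings for six weeks, alongside fully corrected tissues. Under 100 nM atropine, give 30 µM nicotine and compare the standard deviation of beat intervals in the first 30 seconds with baseline. Don't dismiss a neuronal trigger if propranolol fails to protect. Few variants have been examined, so check whether your mutant neurons unsettle corrected muscle.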